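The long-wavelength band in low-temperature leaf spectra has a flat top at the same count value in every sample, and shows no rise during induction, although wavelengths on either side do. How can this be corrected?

The detector is almost certainly saturating at the strong PSI band near 735 nm. Shorten the integration time or lower the gain until your brightest frozen sample at Fm reaches about 70% of full scale in raw counts. Start with a quarter of the exposure, and add a neutral density filter before the detector if the minimum still clips.

Retake dark spectra at the new settings. If 685 to 695 nm becomes noisy, average neighbouring pixels.

The clipped peaks cannot be recovered, so repeat with fresh dark-adapted samples, since PSII does not fully reopen at 77 K. For existing runs, an unclipped flank around 750 to 760 nm may give usable kinetics if it stays well below the ceiling.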